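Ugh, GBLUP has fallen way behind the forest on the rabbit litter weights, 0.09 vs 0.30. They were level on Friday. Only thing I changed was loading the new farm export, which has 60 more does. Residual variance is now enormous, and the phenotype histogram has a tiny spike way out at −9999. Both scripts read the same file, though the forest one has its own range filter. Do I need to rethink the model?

No, the model is fine. The −9999 is almost certainly the farm's missing-value code. GBLUP is treating it as a real litter weight, which inflates the residual variance, while the forest's range filter presumably removes it.

1. Count the −9999 records and confirm that they arrived with the new export. Check other columns too, especially litter size, parity and doe weight.
2. Convert the code to missing on import, using na.strings = c("NA", "", "-9999") in R or na_values=[-9999] in pandas. Check the minimum afterwards, and don't substitute zero or the mean. Affected does can stay in the relationship matrix and still get breeding values.
3. Move the range filter into one shared cleaning step, so both models train and are scored on identical records.
4. Recompute any adjusted phenotypes, re-estimate the variance components from fresh starting values, and rerun both models on the same folds.

Residual variance should return to about Friday's value, with GBLUP back near the forest. If it doesn't, run the new export using only Friday's does. A good result points to the 60 additions, so check their units and farm effects. A bad one suggests that the export changed existing records or their order, so check that phenotypes and genotypes are matched by ID.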